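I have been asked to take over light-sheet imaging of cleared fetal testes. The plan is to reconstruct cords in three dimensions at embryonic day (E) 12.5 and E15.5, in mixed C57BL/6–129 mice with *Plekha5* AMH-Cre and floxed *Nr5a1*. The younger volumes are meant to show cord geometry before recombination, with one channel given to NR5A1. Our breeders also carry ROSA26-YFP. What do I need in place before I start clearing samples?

I need a YFP channel. In mice like ours, that reporter is on in essentially all Sertoli cells by E12.5, sooner than expected, whereas NR5A1 persists at that age and is gone by E13.5. A perfect NR5A1 volume could hide the fact that Cre has acted.

Since findings vary from lab to lab, I'll first immunostain our E12.5 and E14.5 testes for YFP, using Cre-positive reporter embryos with wild-type *Nr5a1*, and compare the share of Sertoli cells labeled. Protein loss gets its own NR5A1 and YFP co-stain at E12.5 and E13.5, with those embryos as controls. If E12.5 is labeled and we need the onset, I'll try E11.5.

Is that sure to work? I can rely on labeling, even partial, to show that Cre has acted, and the co-stain works for timing NR5A1 loss. Going younger is only worth a try, because E11.5 may also be positive and offers no cords to guide me. I'll stain before clearing the main series, and file E12.5 as Cre-active unless our embryos say otherwise.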